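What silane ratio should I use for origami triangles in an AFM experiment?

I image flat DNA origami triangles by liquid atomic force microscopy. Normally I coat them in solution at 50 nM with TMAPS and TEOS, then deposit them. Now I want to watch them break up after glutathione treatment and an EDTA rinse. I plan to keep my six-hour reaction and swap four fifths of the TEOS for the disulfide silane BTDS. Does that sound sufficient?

Best answer: Swap out the last fifth too. BTDS carries two silicon atoms, so it would supply about 89% of your blend's silicon, but that tells you little about what lands on the triangles. TEOS appears to react faster and can lay down an uncleavable framework before much BTDS arrives. You could spend all day scanning triangles that never break.

You must also abandon the six-hour schedule, since BTDS alone will not protect that quickly. Multiply origami concentration by volume and nucleobases per triangle to get moles of bases. Add six times that amount of TMAPS, followed by 125 times that amount of undiluted BTDS, and rotate for four days. Go higher and longer if protection is poor.

Reports from different labs conflict, and your ratio and shape may behave differently, so check before booking the microscope. Give aliquots three hours with or without fresh 10 mM glutathione, wash, and leave them in magnesium-free Tris-acetate-EDTA for three hours or more. Run a gel beside bare and TEOS-coated triangles challenged likewise. Only bare and reduced BTDS triangles should fail.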